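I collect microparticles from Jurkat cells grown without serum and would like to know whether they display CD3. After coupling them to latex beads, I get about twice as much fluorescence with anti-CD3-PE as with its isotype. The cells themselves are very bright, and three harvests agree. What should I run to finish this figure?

Run the same anti-CD3 on equal amounts of identically processed microparticles from confirmed CD3-negative cells, such as B cells and monocytes. Antibodies can stick to antigen-free particles enough to exceed both isotype and particle-free controls. Subtract the negative particles' fluorescence, and claim CD3 only if the remainder consistently exceeds the variation among negative preparations.

Also test the antibody on blocked, empty beads, because labs differ on whether blocking works. If background persists, try staining and washing the particles before coupling. Keep the CD3-negative particles with either order.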